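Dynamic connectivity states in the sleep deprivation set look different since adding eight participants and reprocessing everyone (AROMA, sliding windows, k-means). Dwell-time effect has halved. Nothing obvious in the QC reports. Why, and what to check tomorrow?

Most likely the states were redefined, because k-means depends on both the sample and its random starts. AROMA's ICA also varies between runs, which can shift even group results, or the original effect may have been overestimated. Tomorrow, check in this order:

- Match new centroids to old by correlation, since state numbers are arbitrary.
- Assign the original participants' reprocessed windows to the old centroids. If the effect shrinks, reprocessing is responsible, so compare AROMA outputs, versions and window settings. If the setup matches, test whether randomness explains it by rerunning from AROMA onward with about ten seeds, and report the effect's mean and range.
- If it survives reprocessing, recluster with and without the eight, using the same k and 100 restarts, and inspect their motion and drowsiness.

If the old centroids are gone, start with that last comparison. Fix both seeds from now on, and if the smaller effect persists across seeds with sound data, report it.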